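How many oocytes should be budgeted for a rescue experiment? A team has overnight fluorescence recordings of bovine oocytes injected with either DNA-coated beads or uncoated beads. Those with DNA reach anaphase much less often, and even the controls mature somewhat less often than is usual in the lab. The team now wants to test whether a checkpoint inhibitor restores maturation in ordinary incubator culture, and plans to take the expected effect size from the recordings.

The budget depends on how much arrest exists in the incubator, which the recordings cannot tell you.

Suppose DNA lowers the dividing proportion by d. Filming lowers it by a further a in controls and b in DNA recipients. The recorded gap is therefore d + (b − a). Equal exposure does not make a equal b, because the added DNA may sensitize oocytes. Thus d could even be zero.

Measure it first. Allocate both bead groups from each batch to filming or incubator culture, with reporter, handling and timing matched. Score polar bodies simultaneously and verify segregation on spreads. With unfilmed dividing proportions c for controls and t for recipients, d = c − t.

A rescue comparison with n oocytes per arm has variance [c(1−c) + t(1−t)]/n if rescue is complete. For 80% power at two-sided 5% significance, d must equal about 2.8 standard errors, giving

n ≈ 7.84[c(1−c) + t(1−t)]/d².

Allow more for partial rescue and batch variation. If half the recorded gap depends on filming, you need roughly four times as many oocytes. If the interval for d excludes any meaningful deficit, there is no incubator arrest worth rescuing, and the imaging conditions need attention instead.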